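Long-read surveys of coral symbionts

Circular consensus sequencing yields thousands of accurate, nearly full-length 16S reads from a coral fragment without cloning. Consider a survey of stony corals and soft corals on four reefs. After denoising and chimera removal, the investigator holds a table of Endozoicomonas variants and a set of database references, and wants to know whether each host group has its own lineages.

Each read samples one gene copy, and Endozoicomonas copies can diverge enough that a pooled tree splits one symbiont into several lineages. First align variants and references with individual copies from complete genomes. Classify both by blocks of differences that separate copies within strains and recur across strains. Set ambiguous sequences aside and analyze one type at a time, allowing for perhaps a third to fall outside the dominant type. Then infer maximum-likelihood, parsimony, and Bayesian trees. These can disagree on about two-thirds of splits, so claim host specificity only for clades present in all three.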